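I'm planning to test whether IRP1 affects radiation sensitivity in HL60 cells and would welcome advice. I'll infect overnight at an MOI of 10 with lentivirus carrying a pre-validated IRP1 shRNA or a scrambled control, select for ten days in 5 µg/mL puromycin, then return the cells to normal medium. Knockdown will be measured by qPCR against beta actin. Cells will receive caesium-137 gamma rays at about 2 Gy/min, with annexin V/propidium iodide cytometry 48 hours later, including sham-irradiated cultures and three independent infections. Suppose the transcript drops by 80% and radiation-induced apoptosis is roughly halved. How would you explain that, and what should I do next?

There is a plausible route from IRP1 to this result. Its RNA-binding form stabilises transferrin receptor mRNA and represses ferritin translation, so losing it should reduce iron uptake and increase storage. Less labile iron would mean less Fenton chemistry amplifying the oxidative damage after irradiation, although IRP2 may partly compensate.

The main alternative is that the hairpin silences something else. Pre-validation establishes knockdown, the scrambled control has a different seed sequence, and three infections repeat the same off-targets. To explain your result, though, those typically modest effects would have to halve apoptosis. That can happen, but with strong knockdown and a change in the direction iron biology predicts, I would favour IRP1 while testing the attribution. Infection and puromycin selection are weaker explanations because both arms undergo them.

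I would also consider timing. HL60 cells lack p53 and can die late after G2 arrest, so slower cycling could postpone some death beyond 48 hours. Your measurement would still be valid, but might overstate the gain in lasting survival.

My working explanation would be that IRP1 promotes radiation-induced apoptosis, probably by maintaining labile iron. Next, confirm protein loss and rescue with shRNA-resistant IRP1, alongside a second independent hairpin. Rescue should restore apoptosis, and the second hairpin should reproduce the protection. Then run a clonogenic dose response in methylcellulose before calling the cells radioresistant, and test the mechanism by measuring labile iron, ferritin and transferrin receptor and seeing whether iron loading restores sensitivity.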